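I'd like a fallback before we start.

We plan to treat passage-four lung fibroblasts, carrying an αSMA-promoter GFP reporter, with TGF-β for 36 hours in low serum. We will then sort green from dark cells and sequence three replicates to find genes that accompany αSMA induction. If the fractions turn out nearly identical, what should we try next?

Look first at how you define the controls: they lack a surrogate signal while the real trait is still appearing. A tool's reach varies between cells and over time, and those it misses make different groups look alike. In flies, the repressor GAL80 can fail in neurons it was expected to silence, probably because there is too little of it, and these can still drive the effect under study.

Your dark fraction might likewise contain αSMA-positive cells, concealing the genes you want. More replicates wouldn't unmix it.

In infarcted mouse hearts, αSMA-GFP misses roughly 80% of protein-positive cells at day 4, though its positives are mostly right, and catches over 90% by day 10. It probably trails the protein. Your cultures may not behave that way, so co-stain GFP and αSMA at 36 hours and at later times. If dark cells often stain, choose a time with over 90% agreement each way and under 10% contamination of the negatives. If 36 hours is essential, try sorting fixed cells on αSMA antibody, with RNase inhibitors, checking RNA quality before sequencing.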